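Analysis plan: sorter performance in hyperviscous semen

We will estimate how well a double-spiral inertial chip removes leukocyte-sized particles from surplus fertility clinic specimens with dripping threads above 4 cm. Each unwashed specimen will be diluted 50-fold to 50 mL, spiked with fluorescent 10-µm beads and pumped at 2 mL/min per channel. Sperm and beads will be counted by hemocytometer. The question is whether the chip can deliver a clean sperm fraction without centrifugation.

The primary endpoint will be assessed after four passes. Between passes, the outer output will be reloaded, and the inner output will be sampled and discarded. An endpoint at one pass would understate what the chip can do, because at this viscosity and dilution most beads initially leave with the sperm. Separation recovers after the first one or two passes, so poor early results will not be grounds for stopping or exclusion.

At each pass, bead carryover will equal total beads in the outer output divided by total beads originally loaded. Sperm recovery will be calculated likewise. It will never be reported alone, since sperm focus normally even while bead removal fails. Totals will be used because the volume drops to about 3 mL, which we will confirm beforehand exceeds our dead volume.

We expect to retain most sperm and remove nearly all beads. Consistency across donors is uncertain, so each donor's values will be shown, and conclusions will be limited to beads, which real leukocytes may not match in unwashed semen. The chip will be judged on its fourth-pass product.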